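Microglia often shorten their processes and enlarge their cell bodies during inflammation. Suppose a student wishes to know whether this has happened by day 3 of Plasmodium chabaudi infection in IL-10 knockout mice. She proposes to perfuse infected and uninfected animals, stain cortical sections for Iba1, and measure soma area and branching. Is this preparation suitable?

The choice of preparation depends on what must be captured. At this very stage of this infection, perfused sections are a poor guide to whether clotting has begun. Coagula are then transient and moving with the blood, and live imaging detects them while staining remains inconclusive. A study of clotting onset would need recordings begun before day 3.

The student, however, is measuring microglia. They reside in the tissue, are plentiful in every cortical section, and are fixed where they lie. Nothing in her measurement depends on catching an object passing through a vessel. Perfusion helps her by fixing the brain quickly and evenly and by reducing background from blood.

She should fix both groups identically, cut sections thick enough to contain most of a cell's branches, and stain them in one batch. Confocal stacks from matched cortical regions should then be traced blind, with measurements summarised for each mouse before the groups are compared. Perfused sections are the right choice, and she should proceed with them.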